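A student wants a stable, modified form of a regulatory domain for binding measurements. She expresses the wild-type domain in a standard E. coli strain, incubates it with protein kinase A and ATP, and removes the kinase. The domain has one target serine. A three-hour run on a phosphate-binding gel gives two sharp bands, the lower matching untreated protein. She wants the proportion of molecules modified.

The calculation follows from which species can exist. Had the domain been made with the CH2 phosphonate analog of phosphoserine, it could form a much slower band that spreads during prolonged electrophoresis, calling for a short run. Here the modification came from ATP, so each molecule holds either serine or true phosphoserine. Her long run is suitable.

Let N molecules be loaded, with a fraction p phosphorylated. Immobilized Phos-tag reversibly binds phosphate, delaying pN molecules while the other (1 − p)N move ahead. The distance between the populations grows with running time, which is why she needs enough time to resolve them.

If both stain with the same response k per molecule, their background-corrected intensities are U = kpN and L = k(1 − p)N. Adding gives U + L = kN, and therefore p = U / (U + L).

She should measure both bands within the stain's linear range, confirm that phosphatase removes the upper one, and report this ratio from her existing gel.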